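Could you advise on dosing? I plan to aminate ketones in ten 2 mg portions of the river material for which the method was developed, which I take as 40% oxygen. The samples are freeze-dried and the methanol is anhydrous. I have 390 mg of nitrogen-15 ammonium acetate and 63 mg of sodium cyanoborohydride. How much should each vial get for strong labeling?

Moisture is the usual fear, but your samples and solvent are dry.

The natural move is to use everything, and driving a reaction ever harder can eventually reduce its yield. In this material, for unknown reasons, 50/10 equivalents of ammonium/hydride per oxygen gives about half the nitrogen-containing signal of 10/2.

That requires enough reagent to overshoot, which you don't have. Each portion contains 0.05 mmol of oxygen, so your entire stock comes to 10/2, the recommended dose.

Divide it all evenly. Give each portion 1 mL of methanol under argon and 39 mg of ammonium acetate, then 6.3 mg of cyanoborohydride half an hour later. Stir for 48 hours, evaporate, and acidify for extraction in a fume hood, since hydrogen cyanide can evolve.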